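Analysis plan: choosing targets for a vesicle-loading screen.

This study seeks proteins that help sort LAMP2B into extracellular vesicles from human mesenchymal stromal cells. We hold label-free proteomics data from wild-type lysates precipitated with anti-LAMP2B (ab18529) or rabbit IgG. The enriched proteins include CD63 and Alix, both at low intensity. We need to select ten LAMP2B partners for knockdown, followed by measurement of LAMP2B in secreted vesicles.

Target selection will follow isoform assignment, because ab18529 can also precipitate substantial LAMP2A, which associates with CD63 and Alix. Enrichment over IgG cannot exclude that route.

Since the evidence is qualitative and from one human line, we will first blot our own eluates with anti-LAMP2A (ab18528). If LAMP2A is present, we will repeat the precipitation in exon 9A knockout cells, confirming that LAMP2B and the candidates remain in the input. Proteins will enter the screen as LAMP2B partners only if they persist without LAMP2A and disappear in a separate LAMP2B knockout.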